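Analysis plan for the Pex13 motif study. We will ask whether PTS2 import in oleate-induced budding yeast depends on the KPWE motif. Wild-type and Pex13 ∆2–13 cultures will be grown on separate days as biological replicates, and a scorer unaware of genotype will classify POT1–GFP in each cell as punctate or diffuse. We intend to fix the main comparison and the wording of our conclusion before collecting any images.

Base the main comparison on cells with about tenfold less Pex7 than normal. At that level the deletion severely impairs PTS2 import and wild type remains competent. At native abundance the two look alike, so additional replicates there would not justify calling the motif dispensable.

Both genotypes will carry a tetracycline-responsive riboswitch directly upstream of the PEX7 start codon, and depleted cultures will receive 250 µM tetracycline during the 16-hour induction at 30 °C. For each replicate, we will subtract the mutant's percentage of cells with punctate POT1–GFP from the wild-type percentage, separately at each Pex7 level.

A depleted pair will qualify only if blots of those cultures show comparable Pex7 reduction and wild type retains import. RFP–FOX2 will test whether PTS1 import is spared.

Our secondary outcome will be the ratio of membrane-pellet to total Pex7–FLAG at native expression. An increase will be described as membrane-fraction accumulation, since failed recycling remains unproven.

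We will report a mutant-only, PTS2-specific loss in qualifying pairs as a requirement for the motif under limiting carrier.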